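Anyone reading dopamine transporter scans might assume that resizing brains to one template removes head size from the comparison. Yet it leaves small-headed people with an oversized striatum, so a fixed number of brightest voxels captures only its core, and binding reads high. A seemingly standardised score can still reward an irrelevant trait.

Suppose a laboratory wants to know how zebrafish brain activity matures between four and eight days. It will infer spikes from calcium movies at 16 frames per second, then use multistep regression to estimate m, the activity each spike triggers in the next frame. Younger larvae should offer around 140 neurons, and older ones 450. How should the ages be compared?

Age changes the sample's size along with the property of interest. Wherever size leaks into a score, it can masquerade as that property. Here neuron count stands in for head size, and older brains could seem closer to criticality, where m equals one, merely by offering more cells.

Although reputed to tolerate incomplete sampling, the estimator reads low when a fixed subset of neurons is pooled into slow frames. In one model, the error becomes severe below roughly 100 cells.

The scans are corrected by varying the voxel count, but here the sensible precaution is a constant count. Plot each larva's m from random subsets of several sizes. With ages concealed, pick one count where the curves flatten, provisionally at least 125. Average repeated draws at that count, and report any larvae excluded for falling short.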